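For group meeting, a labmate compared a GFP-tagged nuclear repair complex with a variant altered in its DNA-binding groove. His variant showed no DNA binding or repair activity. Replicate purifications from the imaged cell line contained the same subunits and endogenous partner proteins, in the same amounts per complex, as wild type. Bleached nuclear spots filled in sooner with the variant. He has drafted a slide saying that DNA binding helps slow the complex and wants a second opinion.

Most readers would start by attributing the quicker recovery to lost DNA binding, and here that is sound. The inference fails when a mutation leaves a complex assembled but also detaches it from a slow partner protein, which can raise mobility by itself. His purifications show that partner association is preserved, and his own assays establish that the intended activity is gone. He should keep the slide, show the normalized curves with per-cell half-recovery times, and say that the results support DNA binding as a restraint on movement in these cells.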